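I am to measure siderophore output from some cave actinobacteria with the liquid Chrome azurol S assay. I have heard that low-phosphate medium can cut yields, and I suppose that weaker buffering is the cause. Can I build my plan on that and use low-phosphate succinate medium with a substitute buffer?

Most people would add the buffer and carry on, but weaker buffering is only a possible cause, as is poorer growth. The loss, up to two-thirds, is known for Rhodococcus erythropolis B7g, so my isolates need checking. Buffer also leaves the larger problem, which is that one carbon source can hide strong producers. I will therefore start at full phosphate, about 70 mM, with separate cultures on 20 mM glucose and 30 mM succinate and a few low-phosphate companions. I will dilute supernatants and blanks fivefold in water and rank strains by best titer.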